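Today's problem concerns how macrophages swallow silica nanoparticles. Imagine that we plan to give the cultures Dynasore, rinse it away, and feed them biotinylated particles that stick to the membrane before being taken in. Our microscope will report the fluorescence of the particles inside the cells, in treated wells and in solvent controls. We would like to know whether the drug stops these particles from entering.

A cell that catches fewer particles can take in fewer with its entry machinery working perfectly. A dim interior therefore cannot settle our question. In cultured endothelial cells given DNA nanostructures, inhibitor pretreatment can lower the surface signal along with uptake, for reasons still unknown. For macrophages and silica, that is only a risk. Their surface signal might fall, hold or rise, so we measure it.

Here is a starting protocol. Give the cells 120 µM Dynasore or vehicle in basal medium for 30 minutes at 37 °C. Wash, then add particles for 30 minutes at 37 °C. Use one buffer throughout the comparison, since buffer affects both binding and uptake.

Next, wash, fix in 4% paraformaldehyde and wash again. Label the outside particles with streptavidin-AF488 for 30 minutes. Rinse four times in PBS, open the membranes with 0.5% Triton-X for 15 minutes, and label the inside particles with streptavidin-AF647 for 30 minutes. Both stains go in PBS with 1% BSA.

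Now count nuclei and work out each signal per cell and per cell area. Compare each dye with its own vehicle value, because the brightness of one dye cannot be set against that of another. Have cells vanished or shrunk? Then reduce the dose or handle them more gently, and run it again.

With healthy cells, we reach the step that matters most. If the surface signal is level or higher, interpret reduced uptake in the ordinary way. If it is lower, the first thing to try is a particle dilution series on vehicle cells, to find the dose that gives the same surface signal as the treated cells. Compare their interiors at that point. If the treated cells still contain less, attribute just that gap to impaired entry. If they do not, leave the route unassigned.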